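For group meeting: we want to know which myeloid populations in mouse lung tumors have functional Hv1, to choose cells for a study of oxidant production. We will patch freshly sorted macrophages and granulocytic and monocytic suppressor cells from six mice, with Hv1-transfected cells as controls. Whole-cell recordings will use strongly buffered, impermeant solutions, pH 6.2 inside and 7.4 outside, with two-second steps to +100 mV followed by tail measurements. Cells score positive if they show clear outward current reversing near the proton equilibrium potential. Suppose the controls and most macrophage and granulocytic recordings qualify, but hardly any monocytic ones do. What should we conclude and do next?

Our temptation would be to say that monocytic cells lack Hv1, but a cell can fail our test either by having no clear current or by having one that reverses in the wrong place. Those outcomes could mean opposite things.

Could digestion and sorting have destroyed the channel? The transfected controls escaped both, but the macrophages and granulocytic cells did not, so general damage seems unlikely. What else must be true of a cell for it to pass? It has to survive repeated long depolarisations and give tails well above leak. Leak reverses near zero, so if it matched the proton conductance, we would measure about −35 mV instead of −70 mV and reject a real current.

Whether monocytic cells meet those demands is not something we could work out beforehand. Limited experimental evidence points to cells of about 3 pF, often with less than 100 pA of current, that seem to cope poorly with long steps. Our capacitance readings and sweep-to-sweep leak offer a quick check.

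For now their status is unknown, and more recordings under the same rules would not settle it. We will patch fresh cells with ramps to +150 mV every 15 seconds, correcting each for linear leak. Identity will rest on reversible suppression by lower bath pH and then block by the reference inhibitor ClGBI, without any reversal requirement. If both appear, monocytic cells stay in the oxidant study.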